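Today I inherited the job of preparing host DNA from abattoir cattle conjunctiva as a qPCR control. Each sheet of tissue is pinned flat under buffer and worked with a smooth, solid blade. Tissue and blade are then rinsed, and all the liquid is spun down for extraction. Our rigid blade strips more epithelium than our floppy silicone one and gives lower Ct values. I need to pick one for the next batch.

Could stiffness be misleading me? It does mislead when a collector must fit a cramped conjunctival sac, carry cells away and give them up later, which is probably why soft flocked swabs outperform cervical brushes in cats. Here, though, the tissue lies flat and everything dislodged is rinsed into the tube. Contact, retention and release are taken care of, leaving detachment as the step that differs. The lower Ct values mean just what they appear to mean. I will use the rigid blade, pellet the washings and extract as usual.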